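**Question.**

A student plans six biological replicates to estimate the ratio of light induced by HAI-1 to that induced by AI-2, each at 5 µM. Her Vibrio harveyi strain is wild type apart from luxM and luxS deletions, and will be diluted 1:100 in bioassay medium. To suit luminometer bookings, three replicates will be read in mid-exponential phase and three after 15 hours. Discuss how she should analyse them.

**Model answer.** The replicates differ in how long living cells occupy unrenewed medium. Where nothing removes a system's products, samples that retain more of them experience different conditions. Thus small gypsum grains dry to an oriented product while the cores of large crystals do not, probably because retained water dissolves and redeposits the solid.

Here, culture age does what crystal size does, and the retained product is CAI-1, whose synthase is intact. It rises around stationary phase and probably strengthens the apparent HAI-1 response. Pooling all six could overestimate the lone signal's effect a hundredfold and disguise a systematic difference as scatter.

She should analyse the two times separately, using blank-corrected light divided by optical density. The early ratio may be only about 0.001, while the late one may describe responses aided by CAI-1. Since laboratories report conflicting results, she should verify the difference, ideally by rebooking so that every culture is read twice. Nearly dark early replicates must not be discarded as failures. She should instead test the same HAI-1 at 0.1 µM alongside 0.25 µM AI-2, whose response it can roughly double.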